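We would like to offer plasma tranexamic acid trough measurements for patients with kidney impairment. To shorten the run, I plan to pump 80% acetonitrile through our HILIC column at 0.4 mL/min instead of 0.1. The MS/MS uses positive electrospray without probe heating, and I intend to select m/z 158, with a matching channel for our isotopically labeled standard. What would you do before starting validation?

I would reconsider m/z 158. In your eluent and source, most of the drug's signal is the acetonitrile adduct, 41 units higher. Expect [M+H]⁺ to be about a tenth of the adduct at the slower flow, and below a hundredth at the faster one.

Put a standard through the column at your intended flow, acquire full scans, and check for a co-eluting peak at 199. Flow injection would overstate the protonated ion's share. Follow each ion's absolute intensity during tuning. Extra drying gas and a hotter desolvation line restore some [M+H]⁺ without making it dominant. Cutting acetonitrile to 50% won't make it dominant either, and sacrifices HILIC retention.

Your labeled standard lets you quantify on the adduct. Use 199.3 → 95.1, confirm with 199.3 → 123.2, and take area ratios against the standard's own adduct.

Unless the adduct proves minor, run both precursors together on plasma spiked down to your lowest required trough. Take the one with better signal-to-noise, accuracy and precision into validation.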